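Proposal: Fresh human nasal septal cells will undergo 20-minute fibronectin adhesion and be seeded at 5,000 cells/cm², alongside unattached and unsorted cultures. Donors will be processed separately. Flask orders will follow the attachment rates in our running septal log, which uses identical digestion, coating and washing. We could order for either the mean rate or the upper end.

Review: Pooling might raise concern about hidden donor differences, but these donors stay separate.

Forecasting from earlier yields goes wrong when they describe different material, because a broadly adhesive surface catches different shares of different mixtures. About half of septal cells can attach, fivefold the articular figure, with no proven gain in cultured markers, growth or matrix. Results across labs are mixed, including on collagens and unattached cells' multipotency, so local counts and three-way comparisons are needed.

Your rates, however, already come from this tissue and procedure, and the comparison cultures are included. Use the log as it stands. Order for its upper end, since the mean would leave many donors short: multiply viable input by that rate and divide by 5,000 for the area in square centimetres.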